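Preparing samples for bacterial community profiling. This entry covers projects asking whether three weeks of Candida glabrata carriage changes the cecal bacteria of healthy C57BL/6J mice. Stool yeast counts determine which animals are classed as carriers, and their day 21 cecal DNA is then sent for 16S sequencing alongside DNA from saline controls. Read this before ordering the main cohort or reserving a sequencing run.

1. Provide chow and plain water throughout, because antibiotics would alter the community being profiled.
2. Pilot one gavage of 10⁸ cells across several cages. Three-week carriage is documented at just one facility, and mice elsewhere can clear it within days, for unknown reasons.
3. Plate undiluted stool and day 21 cecum. Cecal burdens near 10³ CFU/g require a detection limit around 200 CFU/g or lower.
4. Book sequencing only if most mice plateau and stay positive, with controls negative. Otherwise check inoculum viability and sensitivity, remembering that clearance may be genuine.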